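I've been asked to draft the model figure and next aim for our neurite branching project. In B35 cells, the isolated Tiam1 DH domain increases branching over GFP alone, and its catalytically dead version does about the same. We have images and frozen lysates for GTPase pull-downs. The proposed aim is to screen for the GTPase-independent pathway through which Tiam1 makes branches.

The aim assumes that a dead fragment cannot activate a GTPase, and I can't assume that. Listing its possible partners shows why. Competing for substrate or an activator would lower activity, but competing for an inhibitor would raise it. Active myosin II inhibits Dbl-family GEFs by binding their DH domains, so both fragments could be liberating the cell's own GEFs. We might screen for a pathway that doesn't exist.

The deciding measurement is GTPase loading. I'll assay both Cdc42 and Rac1, take pulled-down over total, and normalize to GFP at matched expression. Using the mutant as the reference would cancel whatever the fragments share. First I'll confirm that the lysates had identical growth factor exposure and harvest timing, since NGF can transiently release GEF from myosin in roughly ten minutes.

If both fragments increase loading, I'll rewrite the aim around three experiments.

First, we'll immunoprecipitate endogenous Tiam1 and βPIX with antibodies directed outside their DH domains. Less myosin IIB per recovered GEF would support displacement.

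Second, we'll try blebbistatin, beginning with 50 µM for 30–60 minutes, to learn whether an independent means of release activates the same GTPase.

Third, we'll establish the order of events, because active Cdc42 can itself detach GEFs from myosin, apparently via PAK1. Direct displacement should persist with dominant negative PAK1, and depleting endogenous GEFs should dampen activation. Several could be involved, so one ineffective knockdown won't settle it.

I'm extrapolating here. The Cdc42 rise has only narrow support, for βPIX rather than Tiam1, and experience varies from lab to lab. Our cells may keep little GEF on myosin, and other mechanisms are possible. A full-length dead Tiam1 wouldn't be an equivalent test, because it could act as a dominant negative. The figure keeps a question mark until I have our pull-downs.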